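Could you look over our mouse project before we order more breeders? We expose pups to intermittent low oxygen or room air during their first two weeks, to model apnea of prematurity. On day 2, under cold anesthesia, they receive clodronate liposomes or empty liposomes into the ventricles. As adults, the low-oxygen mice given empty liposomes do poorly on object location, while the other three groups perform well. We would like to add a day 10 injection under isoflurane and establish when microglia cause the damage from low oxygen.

The standard reading treats the empty-liposome mice as showing what low oxygen does by itself, but those mice were also chilled, injected and given particles that microglia swallow. Low oxygen might harm memory only alongside that second challenge. Because clodronate removes the cells responding to both, you would see the same rescue either way. This possibility rests on limited rat evidence, so test it in your mice.

1. Make the essential change first. Run uninjected, saline, empty-liposome and clodronate groups in both room air and low oxygen. Extra controls in room air alone cannot reveal an interaction.

2. Collect brains from additional pups about 24 hours after saline or empty liposomes at each injection age. Record the percentage of unbranched microglia, since average branching can hide a change. Either a rise or a fall matters.

3. For each treatment and sex, calculate D = low-oxygen mean minus room-air mean. Accounting for litter, obtain confidence intervals for D(saline) minus D(uninjected), D(empty) minus D(saline), and D(clodronate) minus D(empty).

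4. Interpret those contrasts together. Comparable deficits in the three controls, reduced by clodronate, support a microglial role in low oxygen alone. A deficit confined to empty liposomes suggests a vehicle interaction. One found with saline and empty liposomes but absent without injection implicates the procedure. Wide intervals leave the matter open.

5. Use the same anesthetic at both ages if feasible, and check that the deficit replicates across vehicle cohorts. Otherwise, an apparent sensitive period could reflect anesthetic or cohort.

6. Count microglia at intervals to learn when they return, and check whether clodronate impairs room-air mice.

Meanwhile, report that low oxygen impaired memory in mice given empty liposomes and that depletion prevented this. Add that the impairment may require liposomes or the injection procedure as well.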